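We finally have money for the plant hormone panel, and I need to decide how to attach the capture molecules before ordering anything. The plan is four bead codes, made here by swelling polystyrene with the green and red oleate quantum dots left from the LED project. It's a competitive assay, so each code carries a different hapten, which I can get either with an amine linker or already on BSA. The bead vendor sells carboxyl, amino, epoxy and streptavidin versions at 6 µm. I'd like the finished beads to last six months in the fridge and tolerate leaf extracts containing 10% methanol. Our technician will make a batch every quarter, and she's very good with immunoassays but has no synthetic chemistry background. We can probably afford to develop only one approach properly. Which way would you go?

I'd buy carboxyl beads and attach the BSA conjugates with EDC/sulfo-NHS. The amide bonds tolerate storage and 10% methanol, BSA holds the haptens clear of the surface, and your technician gets one aqueous protocol for all four codes.

Start with this:

1. Load the dots first, since swelling solvents damage protein. Precipitate them once with ethanol beforehand and wash the loaded beads in ethanol, because leftover oleate interferes with coupling.
2. Activate five million beads in 0.5 mL MES, pH 6, with 5 mg/mL each of fresh EDC and sulfo-NHS for 20 minutes.
3. Wash twice quickly, so EDC can't crosslink the conjugate or modify acidic haptens.
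4. Rotate with conjugate in PBS for two hours. Initially try 1, 5 and 25 µg per million beads, choosing the lowest that gives a solid signal, as sparse hapten usually improves competition.
5. Block and store each code separately at 4 °C in the dark, in PBS with 1% BSA and 0.05% azide.

Choose the conjugate dose on each loaded code. Oleate dots can collect at the surface and probably block carboxyls, so dot-free beads or a titrated carboxyl value can overstate capacity. What remains should be enough for a competitive assay, but check each batch with your antibodies against a no-EDC control, and load fewer dots if a code stays weak.

Amine-linked haptens are the fallback if an antibody binds the carrier or conjugate lots prove inconsistent. They use the same beads and reagents, but each needs more optimization. Streptavidin beads would suit biotinylated haptens, but the protein is unlikely to survive swelling. Epoxy groups can hydrolyze during processing and storage, and amino beads need a less convenient coupling route.

Before ordering, confirm that each antibody recognizes its hormone through the linkage position on offer, and ask which carrier it was raised against. If that was BSA, test against BSA-only beads and consider an ovalbumin conjugate. Some antibodies to acidic hormones also need methylated samples, so choose ones that recognize the free acid. Buy a year's supply of each conjugate from one lot and freeze aliquots.

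Run standards in 10% methanol too, check spike recovery in leaf extract, and run beads with extract alone, since chlorophyll can shift the red code. Tracking code positions, maximum signal and IC50 monthly on the first batch will confirm your six months.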